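When several things produce one signal, assigning it all to one of them exaggerates that one.

Dye coupled to a preparation of virus-like particles can end up mostly on cell-derived vesicles that purify alongside them. The tube glows brightly although few of the intended particles are detectably labelled.

Likewise, plant engineers may judge a sugar modification complete when a sugar-binding protein stops binding. Yet chains lacking the sugar it recognises also fail to bind, and get counted as product.

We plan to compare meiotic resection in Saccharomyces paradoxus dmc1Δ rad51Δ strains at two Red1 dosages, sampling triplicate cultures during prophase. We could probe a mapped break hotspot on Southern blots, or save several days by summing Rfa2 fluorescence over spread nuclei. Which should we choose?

The quicker option pools every source of signal, so unrelated material would pass for the target.

| Reading | Target | Also counted |
|---|---|---|
| Bulk dye | Labelled particles | Vesicles |
| Lost binding | Finished chains | Incomplete chains |
| Nuclear Rfa2 | Resected DNA | Possibly RPA clumps |

In S. cerevisiae, RPA clumps occupy DAPI-poor regions, become commoner with less Red1, and form even in rad50S cells, whose breaks go unresected. If its relative behaves similarly, imaging would overstate low-Red1 resection.

Choose the blot, since whole-nucleus Rfa2 cannot be assumed to measure resected DNA. Look for downward smearing of the break fragment. If you also image, check for clumps in rad50S strains at both dosages, and score any clumps separately from chromosomal foci and tracks.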